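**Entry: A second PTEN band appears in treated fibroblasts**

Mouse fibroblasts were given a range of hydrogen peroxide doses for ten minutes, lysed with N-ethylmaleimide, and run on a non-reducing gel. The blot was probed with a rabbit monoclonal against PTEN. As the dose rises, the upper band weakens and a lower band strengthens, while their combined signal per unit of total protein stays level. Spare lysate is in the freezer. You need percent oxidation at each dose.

**Explanation.** The lower band is the expected disulfide form of PTEN, which migrates faster than the reduced protein. The ordinary within-lane ratio suits this blot.

That ratio becomes misleading when an antibody detects oxidized PTEN poorly. This can happen after S-nitrosocysteine, where the reduced band may fade with no matching gain below it. Your oxidant was peroxide, and the steady combined signal shows that what leaves the upper band arrives in the lower one.

**Procedure.**

1. Choose an exposure in which neither band is saturated. This matters most, because clipping the stronger band inflates the share of the weaker one.
2. Draw separate boxes around the two bands, keep their sizes consistent across lanes, and subtract local background.
3. For each lane, calculate **percent oxidized = 100 × lower/(lower + upper)**. Loading cancels because both values come from the same lane.
4. Treat the control lane identically and report its value as basal oxidation.
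5. To confirm band identity, remove excess alkylator from some spare lysate and incubate it with 20 mM DTT for 30 minutes at 25°C. Run it beside an aliquot given vehicle. The lower band should collapse into the upper one, giving a signal equal to the original sum.
6. Plot percent oxidized against dose, showing each independent culture.

**Reporting.** Describe the result as the percentage of PTEN in the faster-migrating disulfide form. Any modification that leaves both mobility and detection unchanged is counted with the reduced protein.

If you later change the oxidant or antibody, check that the two bands add up to the DTT-treated signal at every dose before carrying this calculation over.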